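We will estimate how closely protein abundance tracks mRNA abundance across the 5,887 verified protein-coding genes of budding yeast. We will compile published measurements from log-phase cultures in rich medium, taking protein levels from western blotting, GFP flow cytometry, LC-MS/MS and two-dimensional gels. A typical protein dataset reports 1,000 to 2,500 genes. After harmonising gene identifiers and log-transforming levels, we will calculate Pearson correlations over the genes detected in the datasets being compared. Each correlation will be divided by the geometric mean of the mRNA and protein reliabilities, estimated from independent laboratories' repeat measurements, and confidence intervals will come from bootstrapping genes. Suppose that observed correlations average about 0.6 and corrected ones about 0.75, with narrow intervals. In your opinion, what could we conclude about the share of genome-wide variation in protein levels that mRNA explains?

Squaring 0.75 gives about 56%, but consider which proteins reach that calculation. Scarce proteins disappear into autofluorescence, yield too few peptides or leave no visible spot. Each dataset retains only 17–42% of genes, mostly abundant ones, and taking overlaps selects further.

This narrows the abundance range, which generally lowers correlation. Dividing by reliabilities corrects for noise among the retained genes without restoring the missing ones, and bootstrapping merely resamples the same selection. The effect could easily matter. As a rough illustration, if detection reduces the standard deviation of true log protein levels to 70% of its full value, a standard range correction raises 0.75 to 0.85, or about 72% explained.

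Laboratories using the same method also share extraction, tagging or ionisation biases. These can inflate reliability and leave the correlation undercorrected, although probably by less.

You could conclude that mRNA explains roughly 56% of log protein variance among detected genes. The genome-wide share is probably higher, and the remaining 44% cannot simply be assigned to post-transcriptional regulation. To estimate it, model measurement error and abundance-dependent detection jointly across all 5,887 genes, treating nondetections as informative, and check against your deepest datasets.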